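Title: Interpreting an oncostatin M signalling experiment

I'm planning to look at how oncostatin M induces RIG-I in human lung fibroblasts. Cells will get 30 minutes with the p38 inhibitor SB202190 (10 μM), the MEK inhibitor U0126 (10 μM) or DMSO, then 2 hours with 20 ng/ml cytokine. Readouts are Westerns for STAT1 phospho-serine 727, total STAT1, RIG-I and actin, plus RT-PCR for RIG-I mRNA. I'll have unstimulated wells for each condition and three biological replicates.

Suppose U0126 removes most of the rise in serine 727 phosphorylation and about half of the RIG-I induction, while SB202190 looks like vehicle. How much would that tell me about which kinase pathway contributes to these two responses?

Let's ask what separates an inhibitor well from a DMSO well besides the response to cytokine. Over two and a half hours, U0126 could lower basal phosphorylation or RIG-I expression, distorting fold changes. We have unstimulated wells for each drug, so we can compare the increases directly, and total STAT1 accounts for changes in abundance. General toxicity severe enough to halve induction is unlikely over this interval. We should lean on the mRNA, since two hours is early for RIG-I protein.

Next, equal concentrations need not mean equally clean inhibition. U0126 can also inhibit MEK5 at this dose, but oncostatin M strongly activates ERK1/2, which can phosphorylate serine 727, so MEK1/2 is the likelier explanation. For SB202190, we would miss a p38 contribution if the drug had failed. However, 10 μM is ample for p38α and p38β, so that is unlikely with a sound stock. Phospho-ERK and phospho-HSP27 blots would confirm that both drugs worked.

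Finally, the two effects need not form one chain. ERK has other transcriptional targets that could account for the entire RIG-I reduction, so this does limit the mechanistic claim.

We would have good pharmacological evidence that MEK–ERK signalling supplies most of the serine 727 increase and contributes to about half of RIG-I induction, with no evident requirement for p38α/β at two hours. To show that serine 727 itself drives RIG-I induction, we would need to compare wild-type and S727A STAT1 in cells depleted of the endogenous protein.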